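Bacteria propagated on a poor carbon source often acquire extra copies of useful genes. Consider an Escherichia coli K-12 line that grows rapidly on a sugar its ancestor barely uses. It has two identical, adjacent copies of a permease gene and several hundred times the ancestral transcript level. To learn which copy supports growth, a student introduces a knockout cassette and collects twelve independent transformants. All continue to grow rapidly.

Redundancy seems to follow, but only if the collection contains both knockouts. Identical targets need not yield mutants equally often, and the important copy may remain intact in every clone. Here, expression far beyond the expected doubling already hints that one copy dominates.

Each insertion must therefore be assigned a position. A primer downstream of the insertion site is paired with one preceding the duplication to test the first copy, or one crossing the new junction to test the second. Product lengths identify the disrupted copy and confirm that the duplication survives. If both mutants exist, their growth is compared.

When a copy escapes disruption in n independent clones, the 95% upper bound on its share of recoveries is 1 − 0.05^(1/n), or 22% for twelve. The true share could be zero, so the student should change approach. She can attempt position-specific targeting and compare reporters carrying no promoter, the native promoter, or the junction plus promoter, controlling for growth. Reporters implicate a copy, whereas disruption tests its necessity.

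How often such skew occurs, and why, is unknown. A missing mutant does not establish lethality.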